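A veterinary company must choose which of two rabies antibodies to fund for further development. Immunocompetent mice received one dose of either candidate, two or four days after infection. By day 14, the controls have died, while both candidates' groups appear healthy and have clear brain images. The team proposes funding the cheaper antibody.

1. Do these observations show that the candidates work equally well?

No. Either might only be delaying disease. Virus can rebound two to three weeks after treatment, with deaths beyond two months after infection.

2. What should determine the funding decision?

Long-term survival should. Follow both sets of mice for months, imaging the inoculation site, spine and brain, before weighing cost.

3. Can the dosing days be combined?

No. Earlier doses usually protect better, but thin evidence suggests exceptions. Because laboratories' findings conflict, check durability for each antibody at each time.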